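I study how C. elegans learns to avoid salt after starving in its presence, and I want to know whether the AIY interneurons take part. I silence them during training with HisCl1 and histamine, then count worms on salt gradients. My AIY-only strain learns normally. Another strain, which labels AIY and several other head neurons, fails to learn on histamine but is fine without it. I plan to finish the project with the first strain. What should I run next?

Keep the broader strain and remove HisCl1 from its AIY neurons. Inject sense and antisense HisCl1 plasmids at equal concentrations, using a promoter that overlaps the strain's pattern only in AIY, then train on histamine again. If learning returns, AIY contributes. Since the RNA can spread, target GFP the same way and check that only AIY goes dark.

Your specific strain could give a false negative because other neurons may cover for AIY. This reasoning comes from AIA in odor learning, so let the rescue test show whether it applies to salt.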